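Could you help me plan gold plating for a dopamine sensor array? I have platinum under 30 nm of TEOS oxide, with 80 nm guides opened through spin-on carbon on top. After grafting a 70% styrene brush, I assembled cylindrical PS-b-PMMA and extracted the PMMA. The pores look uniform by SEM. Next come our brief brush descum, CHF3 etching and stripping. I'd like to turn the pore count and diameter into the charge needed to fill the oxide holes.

Your SEM pores arise wherever a cylinder meets the film surface, even if it stops far above the oxide. Your brush can leave the carbon walls PS-wetting and the TEOS PMMA-wetting. The floor then gathers its own PMMA layer, whose attached PS blocks seal off the cylinder. A brief descum won't penetrate those tens of nanometers, so you could be counting electrodes that never open.

1. Anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed and bare coupons of both materials, with bare oxide as your PMMA-wetting reference. With PS uppermost, islands on brushed carbon and holes on brushed TEOS warn of plugs.
2. Measure the polymer beneath your pores by cross-sectional TEM. This number matters most.
3. Run directional oxygen plasma for that thickness divided by the in-hole rate, plus overetch, provided enough mask will remain.
4. Etch with CHF3, strip, and verify that the holes reach platinum.
5. Use the open count N, oxide hole diameter d and depth H to get V = Nπd²H/4. At full current efficiency, Q = zFV/Vm, where z is electrons per gold atom, F is Faraday's constant and Vm is gold's molar volume.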